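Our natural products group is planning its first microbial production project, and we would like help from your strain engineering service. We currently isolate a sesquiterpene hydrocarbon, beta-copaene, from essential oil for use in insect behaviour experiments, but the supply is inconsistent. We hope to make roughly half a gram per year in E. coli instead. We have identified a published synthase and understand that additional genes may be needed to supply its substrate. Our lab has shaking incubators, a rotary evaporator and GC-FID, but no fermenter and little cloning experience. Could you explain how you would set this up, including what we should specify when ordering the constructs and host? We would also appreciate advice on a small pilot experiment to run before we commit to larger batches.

Half a gram a year is realistic in shake flasks. At an illustrative 50 mg/L and 50% recovery, you would need 20 litres, or five batches of eight 500 mL cultures. I'd use two plasmids and order the strain already transformed, so that you need no cloning.

Your order should specify:

- A moderately expressed precursor plasmid carrying the complete mevalonate pathway, idi and ispA, which together supply farnesyl diphosphate. The chloramphenicol-resistant pBbA5c-MevT-MBIS is an established choice.
- Your synthase, codon-optimised and without any targeting peptide, under a T7 promoter in a compatible vector such as the ampicillin-resistant pET-21a. The weaker trc promoter can make too little enzyme to keep up with the precursor supply. The benefit of T7 varies with the synthase, so also order a pTrc99A version in the same host to compare.
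- E. coli DH1(DE3) as host, since plain DH1 lacks the polymerase that T7 needs. Have the strains supplied as glycerol stocks along with an empty-vector control strain, spare DNA and whole-plasmid sequencing.

Before ordering, check the synthase's published product profile and enantiomer. Insects may respond to minor isomers, and a clean profile is worth more than a high titre because sesquiterpene hydrocarbons are difficult to separate.

For the pilot:

- Grow 25 mL cultures in 250 mL flasks, using Terrific Broth with 2% glycerol and both antibiotics, at 37°C and 200 rpm.
- At OD600 0.6 to 0.8, add 0.05 or 0.3 mM IPTG and 2.5 mL dodecane, then move to 22 or 30°C. Run triplicates of both promoter versions and the control.
- At 48 and 72 hours, dilute the overlay twentyfold in hexane with an internal standard and compare it with your isolated material by GC-FID. Have the identity confirmed by GC-MS and, ideally, chiral GC.

Dodecane is excellent for measurement but very hard to remove from copaene, so also trial cultures with one-fifth volume of nonane, which evaporates more readily, or about 20 g/L washed Amberlite XAD-4 resin instead. Elute the resin with pentane, pass through silica and evaporate with a cold bath and minimal vacuum, since the product is volatile. Silver nitrate silica can separate remaining isomers.

Scale up once a one-litre trial gives around 25 mg of purified material that performs in your bioassay against a control-strain extract. Below about 10 mg/L, try a solubility fusion or another synthase, or contract out one fermenter run.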